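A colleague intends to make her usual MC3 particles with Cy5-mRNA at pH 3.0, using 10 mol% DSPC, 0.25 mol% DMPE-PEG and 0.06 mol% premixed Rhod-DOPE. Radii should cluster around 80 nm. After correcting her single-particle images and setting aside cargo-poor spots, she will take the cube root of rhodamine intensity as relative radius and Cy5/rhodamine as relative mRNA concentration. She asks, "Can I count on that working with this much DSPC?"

Yes. In this very composition, premixed Rhod-DOPE brightness rises roughly with particle volume, so both calculations are sound. The mRNA signal rises in step, and she should expect much the same ratio in small and large particles. Treating the dye as a shell marker would inflate their differences in radius. Should she later want area, the established option is the formulation with 4.65 mol% DSPC, with 0.35 mol% Atto-488-DMPE-PEG replacing half of its 0.7 mol% DMPE-PEG. For the present job, she should run the analysis as planned.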